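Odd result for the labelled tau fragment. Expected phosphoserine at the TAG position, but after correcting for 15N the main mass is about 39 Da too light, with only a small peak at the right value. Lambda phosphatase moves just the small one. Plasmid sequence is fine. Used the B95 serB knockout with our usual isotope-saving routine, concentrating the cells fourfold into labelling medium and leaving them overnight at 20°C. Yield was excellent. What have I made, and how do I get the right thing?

You've most likely made the glutamine variant, which is 39 Da lighter than phosphoserine (lysine also fits). B95 lacks RF1, so when phosphoserine incorporation falters, near-cognate tRNAs read TAG and yield stays high. Dense, cool labelling cultures favour this, so grow at low density and express warm.

1. Skip the concentration step. Dilute a non-inducing starter 1:100 into well-aerated labelling medium, induce at OD600 0.6 to 0.8, and express at 37°C.
2. Use complete labelled medium, such as Celtone complete, which also supplies the serine that serB knockouts need.
3. Run a rich-medium control. If that fails too, retransform with verified phosphoserine machinery.
4. If glutamine persists, use RF1-positive BL21(DE3) ΔserB, with a C-terminal tag to exclude truncations. Your usual routine suits that host.

Sites may differ, so pilot this in 50 mL unlabelled cultures, comparing 25, 30 and 37°C and early and overnight harvests by intact mass or Phos-tag. Choose by phosphorylated fraction before yield. Ion exchange can remove residual unmodified protein and may rescue the phosphorylated fraction of your current batch.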